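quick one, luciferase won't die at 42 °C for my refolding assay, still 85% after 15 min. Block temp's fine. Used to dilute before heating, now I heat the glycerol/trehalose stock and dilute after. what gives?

Almost certainly the glycerol and trehalose are protecting it. Both stabilise proteins against heat, and you're now heating at their full strength.

Go back to diluting first, at least 100-fold into your usual refolding buffer, then heat small volumes in thin-walled tubes. Sample at 0, 5, 10 and 15 min alongside heated stock, reading both at the same final dilution, and pick the shortest time leaving about 5 to 10%. Avoid overcooking, since aggregates refold poorly.

If you need it concentrated during heating, remove the stabilisers on a spin desalting column, though expect more aggregation. If diluted enzyme still survives, try 45 °C. Keep luciferin and ATP out of the heating step where your protocol allows, as substrates protect it too.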